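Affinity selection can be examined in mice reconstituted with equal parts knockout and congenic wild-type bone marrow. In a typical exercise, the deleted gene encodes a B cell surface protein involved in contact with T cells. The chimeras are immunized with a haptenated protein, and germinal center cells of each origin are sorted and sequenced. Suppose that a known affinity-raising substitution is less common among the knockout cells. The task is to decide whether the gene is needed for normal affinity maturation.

The wild-type frequency is itself an outcome of the experiment. Cells facing strong competitors can become unusually enriched for the substitution, making a nearly normal knockout look defective. Stricter selection through loss of help is a plausible but unproven explanation, and the evidence concerns a single receptor, so each system needs its own test.

Build control chimeras alongside the experimental ones, replacing knockout marrow with wild-type littermate marrow. Keep the congenic marrow, markers, proportions, dose and immunization the same, and use similar numbers of animals. Determine the substitution frequency separately for each population in each mouse.

Then make two comparisons between the groups, with confidence intervals based on mice and blocked by experiment. Knockout minus littermate shows whether the knockout cells fell. Congenic cells beside knockouts minus congenic cells beside littermates shows whether the partners rose. Subtracting the control chimeras' internal gap from the experimental gap cannot replace these comparisons, since a fall and a rise yield the same number. Attribute the whole gap to the knockout cells only when the second interval excludes any important shift.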